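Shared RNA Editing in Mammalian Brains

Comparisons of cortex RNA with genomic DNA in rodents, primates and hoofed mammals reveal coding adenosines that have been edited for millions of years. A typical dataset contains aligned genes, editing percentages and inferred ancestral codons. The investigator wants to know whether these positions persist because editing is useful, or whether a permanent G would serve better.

It is tempting to dismiss edits that regenerate an ancestral residue. Yet an earlier G demonstrates past tolerance only, and tolerance is also a precondition for beneficial editing. The informative quantity is how many sites ought to have become G if editability were useless.

Choose one descendant and define ancestral editing without it, requiring two other edited species, at least one from the ancestor's clade. Among sites edited below 5%, assumed to prefer A, calculate the ratio r of recoding to synonymous sites. Above 10%, count N recoding and S synonymous sites. If selection removes strong unwanted editing at least as effectively as weak, no more than rS prefer A. The minimum expected substitution count is

E = rS × RN + (N − rS) × RS,

where RN and RS are the lineage's nonsynonymous and synonymous background A-to-G rates. Simulate uncertainty in rates and counts, taking P as the proportion of totals no greater than observed. A deficit implicates the group without singling out sites.

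Mammals have few conserved sites, so power may be poor. Even in cephalopods, laboratories reach opposing answers for unexplained reasons. Always test alternative species panels and ancestral editing definitions, one change at a time.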